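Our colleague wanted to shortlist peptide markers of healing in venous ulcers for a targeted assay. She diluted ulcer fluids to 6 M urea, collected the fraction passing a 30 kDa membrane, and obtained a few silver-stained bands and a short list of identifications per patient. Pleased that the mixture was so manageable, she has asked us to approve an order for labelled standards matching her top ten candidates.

Hold the order. Filtering in urea alone loses many peptides from both the gel and the identification list, so better candidates may never have been seen. She should prepare one ulcer fluid again in three ways: 6 M urea alone, with 0.05% RapiGest, and with 0.1% trifluoroacetic acid. Each must stand for 30 minutes at room temperature before filtration. If an additive enriches the gel pattern, extraction restricted her shortlist. She should then reprocess every patient with the buffer yielding the most unique peptides and rank the candidates afresh.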